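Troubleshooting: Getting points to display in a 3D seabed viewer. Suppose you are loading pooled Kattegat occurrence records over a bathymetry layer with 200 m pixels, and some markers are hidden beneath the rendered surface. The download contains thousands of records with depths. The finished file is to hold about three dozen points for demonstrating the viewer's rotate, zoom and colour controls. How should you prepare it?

This file only has to demonstrate software, so you can drop the hidden points.

Deleting them matters when records will support a habitat split or a statement about sampling. In pooled data from northern European seas, about half of the records with a depth lie below the seafloor in their pixel, although a coarse contour check rejects very few. Results differ between labs, so anyone doing such an analysis should check the loss on a sample of their own data, flag failures and report the two checks separately.

Your audience will infer nothing from the number of markers or the taxa they represent. Even losing half of the download would leave far more than you need.

Look up the seabed depth in each record's pixel, and discard rows whose sampling depth is greater. Check that a few dozen remain, and choose about 36 that are spread out enough to show off the controls. Save those as the demonstration file and load it into the viewer.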